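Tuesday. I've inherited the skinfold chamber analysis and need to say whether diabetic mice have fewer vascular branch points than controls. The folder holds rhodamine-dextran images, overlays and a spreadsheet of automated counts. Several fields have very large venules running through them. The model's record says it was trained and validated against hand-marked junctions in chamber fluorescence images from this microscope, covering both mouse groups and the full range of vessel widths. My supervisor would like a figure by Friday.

Those venules make me pause. When a tracer knows only chick membrane and fundus photographs, it can turn a thick fluorescent vessel into a web and put several markers on one fork. Counts then soar while length and the general look of the overlay stay reasonable. With such a model, I would begin by comparing the widest vessels against hand counts.

But this model learned from our own kind of image, and its junctions were validated across these widths in both groups. It isn't being asked to interpret anything unfamiliar, and the comparison I would have made is already covered. I see no reason to repeat it, so I'll use the spreadsheet.

I'll do my normal screen for blurred frames and failed tracings, with group labels hidden. For each mouse, I'll add up the junctions and divide by the total area analyzed. Then I'll plot one point per animal and report the difference between groups with its confidence interval. The methods paragraph should give the model version and its rule for capillaries. Friday looks fine.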